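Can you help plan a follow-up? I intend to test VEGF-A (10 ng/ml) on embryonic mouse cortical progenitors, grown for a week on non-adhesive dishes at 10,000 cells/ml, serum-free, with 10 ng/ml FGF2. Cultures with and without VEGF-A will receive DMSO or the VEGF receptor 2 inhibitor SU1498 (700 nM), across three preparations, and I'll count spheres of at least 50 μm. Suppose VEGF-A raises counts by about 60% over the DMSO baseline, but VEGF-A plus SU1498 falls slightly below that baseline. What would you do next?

Let's follow one progenitor. It is dissociated, lands in serum-free medium with FGF2, and must survive its first hours with few neighbours. It then has a week to build a 50 μm sphere. VEGF-A could help it survive or divide faster, and either would raise our count.

Now we add SU1498, which the cell experiences from that vulnerable start. Could it simply be sick? To cancel an intact VEGF response, general suppression would have to take us from 160 to just under 100, a loss of about 40%. We would then expect the inhibitor-only cultures to fall to roughly 60, and we already have that arm. At 700 nM, around the reported biochemical IC50 for the receptor, that much nonspecific damage is the less likely explanation. A small dip below baseline also makes sense if the cell normally receives some VEGF from itself and its neighbours.

As our cell drifts, it may also meet others, because ten cells per microlitre is not strictly clonal. VEGF-A would have to change clumping substantially to produce the whole increase that way, and we have no particular reason to expect that. We should simply read the count as sphere formation, without equating it to stem cell number.

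So we first compare SU1498 alone with SU1498 plus VEGF-A. Most likely both will sit at or slightly below baseline, supporting a VEGF receptor 2-dependent increase. Only if the inhibitor alone drops markedly, and VEGF-A still lifts it by about 60%, would we favour general suppression. Otherwise, we move on to what the cell gains, using the same four arms to measure cleaved caspase-3 and a short EdU pulse at about 24 and 72 hours. That separates survival from proliferation. We can then replate equal numbers of viable cells at clonal density, without VEGF-A or inhibitor, to ask whether self-renewing cells were enriched.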